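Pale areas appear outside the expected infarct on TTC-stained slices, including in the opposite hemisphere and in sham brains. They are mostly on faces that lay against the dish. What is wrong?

This is almost certainly a staining artefact. A face pressed against the dish gets little fresh TTC, so healthy tissue there stays pale. Finding it in shams and mostly on the underside fits that well.

Next time, use fresh 2% TTC in PBS at pH 7.4, prewarmed to 37°C, with enough to cover the slices by several millimetres. Stain 1 to 2 mm slices in the dark for 15 to 20 minutes, swirling gently and turning them with a soft brush every five minutes. Keep them from overlapping and dislodge any trapped bubbles. Resting them on nylon mesh or in cell strainers lets the solution reach both sides. You can confirm the cause with one healthy brain by leaving alternate slices flat and turning the rest, after which only the unturned ones should have patches.

If patches persist on both faces, look at tissue handling, because TTC needs active mitochondrial enzymes. Slice and stain promptly, keep the tissue wet, and avoid any trace of fixative on tools or dishes. If you chill brains for cutting, keep it brief, since spots frozen against cold metal can stain poorly. Uniformly weak pink staining points instead to old or light-exposed TTC, the wrong pH or a cold solution. Symmetrical pallor in the corpus callosum and other white matter is normal.

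For slices you've already fixed, restaining won't work. Measure the face that was uppermost, using the same rule for every animal, and check doubtful areas against the facing surface of the neighbouring slice, which is the same cut plane. A real infarct should appear on both. Don't use automatic thresholding on the patchy faces, because it will count the artefact as lesion. Where the border remains unclear, you can cryoprotect and section the fixed slices for cresyl violet.

Photograph both faces of future slices the same day, and stain a sham first so you catch any problem before committing the stroke brains.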